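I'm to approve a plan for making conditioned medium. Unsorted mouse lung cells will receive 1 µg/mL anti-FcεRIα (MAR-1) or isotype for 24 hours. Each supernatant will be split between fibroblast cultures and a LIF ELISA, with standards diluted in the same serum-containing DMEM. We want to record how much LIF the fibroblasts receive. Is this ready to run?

Serum interference is the obvious worry, but the standards contain the same serum.

More interesting is the lone sample, taken long after stimulation. When a response crests early, such a sample understates it. With lung basophils, MAR-1 can raise LIF at three hours and leave no excess by 24. To demonstrate release, I'd therefore collect at three, and I'd distrust anti-CD200R3 Ba13, which at 1 µg/mL can inexplicably induce nothing. Results vary between labs, so that experiment would call for checking both.

Yet a missed peak only misleads if the question concerns the peak. Ours concerns what goes onto the fibroblasts, and we assay that very liquid. LIF that has vanished never reaches them, so even a low reading answers correctly. I'll approve the plan as written and report the concentration delivered.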